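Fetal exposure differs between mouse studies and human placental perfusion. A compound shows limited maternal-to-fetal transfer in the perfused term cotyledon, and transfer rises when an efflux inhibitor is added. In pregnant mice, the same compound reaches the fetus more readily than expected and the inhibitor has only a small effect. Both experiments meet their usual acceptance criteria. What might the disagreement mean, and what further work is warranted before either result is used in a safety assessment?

My best bet is that efflux limits transfer in the human term placenta, and that the mouse experiment either failed to inhibit it or reflects a barrier that handles this compound differently. Acceptance criteria show that each preparation worked, but not that it predicts human pregnancy.

Check inhibition first, because protein binding and clearance often leave unbound inhibitor concentrations in mice far below those in perfusate. Measure them and include a known substrate, such as paclitaxel for P-gp, with maternal brain as a second control. Weak inhibition alone would not explain the high baseline, however. For that, compare transport in cells expressing human P-gp or BCRP and their mouse counterparts. Heterozygous knockout crosses then give the cleanest test, since similar exposure in null and wild-type littermates means that transporter contributes little for this compound in mice.

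Anatomy could explain both mouse observations. Humans have one syncytial layer, with P-gp facing maternal blood, whereas mouse P-gp lies between two layers joined by gap junctions. Narrow compounds with low membrane permeability, such as digoxin, may bypass it through these junctions. The route is unproven, but suspect it if your compound fits that description and the inhibitor raises its maternal brain distribution as well as fetal paclitaxel.

The experiments may also measure different things. A short perfusion measures transfer rate, whereas a slowly crossing compound can still accumulate in vivo. Compare unbound fetal-to-maternal ratios at steady state or from AUCs, use physiological albumin in the perfusate, and measure parent drug by LC-MS/MS so that metabolites are not counted as transfer.

If the gap survives, consider gestational age and the mouse yolk sac, which remains active to term, offering another route in. Sampling fetus, placenta, yolk sac and amniotic fluid at about E13.5 and E17.5 would help locate the difference. Term perfusion says little about organogenesis, so add first-trimester explants if early exposure matters.

For the assessment, favour the perfusion for late human pregnancy if a mouse-specific mechanism is demonstrated, ideally supported by pregnancy PBPK modelling and any cord blood data. Until then, assume that substantial fetal exposure is possible and that efflux inhibitors could increase it.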